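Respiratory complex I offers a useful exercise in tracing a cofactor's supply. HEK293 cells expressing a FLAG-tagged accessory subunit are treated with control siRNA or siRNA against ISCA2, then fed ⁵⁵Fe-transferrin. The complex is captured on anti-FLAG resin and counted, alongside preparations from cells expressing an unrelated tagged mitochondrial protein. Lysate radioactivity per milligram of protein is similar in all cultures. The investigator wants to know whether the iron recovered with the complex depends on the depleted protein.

The usual approach is to deplete an assembly factor and look for fewer counts, and its flaw is that some depletions change iron uptake. Cells lacking a core factor such as ISCU2 accumulate mitochondrial iron, which can come down with a large complex and conceal cluster loss. Specificity is then better tested by depleting the ligating subunits.

Here, however, the target is ISCA2, a late factor, and lysate iron is unchanged. There is no overload, so the ordinary comparison is appropriate.

Confirm the knockdown by immunoblot. Divide each resin count by the milligrams of input protein, and verify that the bait exceeds the unrelated protein in control cells. A fall toward that background after knockdown shows that recovered iron depends on ISCA2. Blot for bait and partners to see whether less assembled complex was captured. A fall does not establish cluster type, because the dependence may be indirect.

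Laboratories differ in their experience of iron carryover, so check lysate iron and control-resin counts in each repeat, especially if you add a core-factor knockdown.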